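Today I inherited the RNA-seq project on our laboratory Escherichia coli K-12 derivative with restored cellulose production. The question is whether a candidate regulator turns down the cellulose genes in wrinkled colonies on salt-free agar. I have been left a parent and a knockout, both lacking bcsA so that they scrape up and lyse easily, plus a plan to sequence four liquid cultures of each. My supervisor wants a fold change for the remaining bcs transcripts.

First I need to make the regulator knockout in the strain that still produces cellulose, because that knockout and its parent must supply the fold change. It is tempting to think that bcsA drops out of the comparison when both strains lack it. That holds only if the two mutations act independently. A block in polysaccharide synthesis can produce an apparent twofold regulatory effect where intact cells show next to none, and deeper sequencing would only make me more confident in it.

Second, I will keep the inherited pair as a test of genetic interaction. That makes four genotypes, with independent replicates processed in mixed batches. I should check their records for other convenience deletions, since each would need testing too.

Third, I will replace the liquid cultures with colonies on salt-free agar, at the temperature and age at which they wrinkle. An effect seen under one condition can be absent under another.

Fourth, I will deal with toughness mechanically. I will harvest whole colonies, stabilise the RNA immediately and bead-beat all samples alike. If I extract only the cells that come loose easily, I may miss those making the matrix.

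Fifth, I will fit the counts with terms for regulator, background and their interaction, setting the intact background as the reference. I will report the regulator contrast in that background, its confidence interval and the difference in normalised counts. I must not average over backgrounds. If the ratio sits tightly around one, I will report no substantial effect on these transcripts and look at other outputs, such as curli.

Finally, I will inspect the interaction. A narrow interval around zero would justify using the easy strains for these genes on this agar, whereas a merely nonsignificant result would not. If the backgrounds disagree, I will recheck genotypes and normalisation and keep the intact estimate.

The evidence behind my caution is one promoter reporter in a different species, with no established mechanism. My strains may show no distortion, and this design lets me find out.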